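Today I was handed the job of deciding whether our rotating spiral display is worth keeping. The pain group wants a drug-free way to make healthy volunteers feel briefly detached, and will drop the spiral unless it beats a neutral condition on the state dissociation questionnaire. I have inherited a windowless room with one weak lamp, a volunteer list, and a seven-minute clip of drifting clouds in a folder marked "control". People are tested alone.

What would the cloud group actually be doing? They would sit alone in near darkness, passively watching a screen. That is a mild induction already, likely to raise depersonalization/derealization in average and high dissociators. If both groups drift off, I could end up discarding a spiral that works.

So the control is what I must fix first. I will put a plain article about pottery styles on the same screen, under the same lamp, for seven minutes, and ask people to keep reading until I stop them. The clouds can be a third arm if I have enough volunteers.

I need trait scores from a different day, so the session cannot color them. I will take state ratings beforehand and straight afterward, scoring detachment and absorption separately. An article can be absorbing too, and a combined total would blur the distinction I care about.

My model will be condition × time × trait, with a random intercept per person. Low dissociators may not budge in any arm. I also shouldn't take reading on faith, since little work backs it. Before giving a verdict, I will see whether the readers' detachment rose at low, average or high trait levels.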